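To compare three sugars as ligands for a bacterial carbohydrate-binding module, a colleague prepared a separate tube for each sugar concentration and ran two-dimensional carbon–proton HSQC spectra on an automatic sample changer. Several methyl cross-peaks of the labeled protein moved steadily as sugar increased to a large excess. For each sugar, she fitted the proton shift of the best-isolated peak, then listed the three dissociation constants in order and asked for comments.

Refit each sugar with a single Kd shared by all the resolved, responding methyl groups, once individual fits show that pooling is reasonable. An isolated peak is easy to measure, but its shift may be small or nearly linear, and its Kd can be far enough off to misplace a sugar. A second spectral dimension does not change that.

Model every methyl as δ = δ₀ + Δδmax·L/(Kd + L), with L the sugar concentration, switching to the quadratic binding equation if Kd approaches the protein concentration. Where only weak or barely curved responses stray, link Kd across the peaks while leaving their endpoints free. Quote it with a bootstrap interval and the range of individual values. Where large, saturating responses disagree, check pH and referencing between tubes, and give separate apparent constants if the conflict remains.

Then rebuild the ranking with each methyl omitted, flagging any order that depends on one probe. Pooling is well supported for proteins, though a central conclusion still deserves an independent binding measurement.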